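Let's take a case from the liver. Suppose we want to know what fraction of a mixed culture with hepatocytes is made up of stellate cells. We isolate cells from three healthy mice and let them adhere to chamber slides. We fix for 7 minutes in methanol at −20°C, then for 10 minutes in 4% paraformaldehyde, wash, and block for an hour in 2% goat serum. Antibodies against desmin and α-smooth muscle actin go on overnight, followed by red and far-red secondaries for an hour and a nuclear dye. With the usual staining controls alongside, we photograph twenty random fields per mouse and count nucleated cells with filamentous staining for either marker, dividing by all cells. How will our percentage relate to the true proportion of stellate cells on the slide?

Let's write the fraction on the board, with marker-positive cells above and all cells below. Anything that affects both equally cancels, so we are looking for errors that treat stellate cells and hepatocytes differently.

First, could we miss stellate cells? Freshly isolated, quiescent ones have little α-smooth muscle actin, so that marker alone would undercount badly. But most mouse stellate cells express desmin, and activation adds actin staining, so accepting either covers both states. Methanol extracts their lipid droplets but preserves the filaments we score. Hepatocytes are more autofluorescent, yet their diffuse or granular glow is unlikely to pass as filaments in the red and far-red channels with controls alongside.

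Second, could we count other cells as stellate? Vascular smooth muscle cells and portal myofibroblasts can carry these markers. To inflate our answer by a fifth, we would need one of them for every five stellate cells. In a short culture from healthy liver, they should be considerably rarer, since they mostly stay with the undigested vascular and biliary tissue. Prolonged culture would weaken that argument.

Third, does the denominator treat both types alike? Many mouse hepatocytes have two nuclei, whereas stellate cells have one, so that error would not cancel if we counted nuclei. With 20 stellate cells and 80 hepatocytes, half of them binucleate, we would get 14% instead of 20%. Our plan counts cells, however, so we just need to follow cell outlines and count each binucleate hepatocyte once. Unequal attachment is also harmless here, because we are asking about what is on the slide.

We should therefore expect our percentage to be a good estimate of the true stellate proportion on the slide, with small errors from weakly stained stellate cells and occasional other mesenchymal cells.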